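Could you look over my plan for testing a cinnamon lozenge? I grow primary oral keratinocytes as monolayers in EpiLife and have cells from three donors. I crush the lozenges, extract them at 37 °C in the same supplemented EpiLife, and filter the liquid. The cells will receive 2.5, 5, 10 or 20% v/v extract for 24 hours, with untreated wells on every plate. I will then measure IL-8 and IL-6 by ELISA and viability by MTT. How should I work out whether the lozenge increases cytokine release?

Compare each dose directly with the medium-only wells from the same donor and plate. You extract in the cells' own medium, so those wells already are your vehicle control.

The choice would take more work if you extracted in artificial saliva. Even a protein-free recipe at 5–20% can raise IL-8 dose-dependently in these monolayers, by up to roughly 15-fold, with normal viability. The effect varies with recipe, cytokine and model, and three-dimensional tissues seem to lack a consistent IL-8 rise. You would then titrate blank saliva before choosing the vehicle, percentage and model together. Your wells receive no saliva, so go ahead with the ordinary design.

1. Use one batch of supplemented medium for extraction, dilution and controls. Warm and filter the control and dilution medium alongside the extract.
2. Expose replicate wells to your four doses for 24 hours, keeping the final volume equal. Include a known inflammatory stimulus to show that the cells can respond.
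3. Collect the supernatants, and then run MTT on the cells. Express viability as a percentage of the untreated value.
4. Try a few supernatants at several dilutions to find what falls within each ELISA standard curve. Assay the rest accordingly, and multiply each reading by its dilution factor.
5. For each cytokine, calculate fold change as the concentration in treated wells divided by the concentration in medium-only wells. Report the absolute concentrations too.
6. Summarize across donors, treating each donor as one biological replicate. Flag doses that reduce viability, since cell damage complicates the interpretation of secretion.

If cytokine release rises reproducibly with dose while the cells remain viable, you can attribute that rise to material extracted from the lozenge.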